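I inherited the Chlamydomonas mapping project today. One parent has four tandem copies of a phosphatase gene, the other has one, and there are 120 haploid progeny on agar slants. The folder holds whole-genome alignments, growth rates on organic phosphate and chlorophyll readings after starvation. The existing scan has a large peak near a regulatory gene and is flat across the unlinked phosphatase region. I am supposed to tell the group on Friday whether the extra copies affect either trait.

My first thought was to add markers, but they would only tell me more precisely whose chromosome each strain received. A strain could have all the four-copy parent's SNPs and have dropped to a single copy. Enough such strains would flatten a real peak. Above all, I need a count for every phenotyped strain.

The alignments will give me that as mean deduplicated depth over the repeat divided by depth over its single-copy flanks. I should ask whether the DNA came from the assayed cultures. If many transfers separated them, I'll repeat the assays and take cells for quantitative PCR at the same time.

Next I'll plot counts by haplotype and compute f, the gap between class means over the parental gap of three. If carriers averaged two copies and the rest one, f would be a third, and under a linear effect the scan would need about 1/f², or nine times, as many progeny. Averages can hide mixed cultures, so subclones and parental long reads spanning the array are worth checking too.

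Then I'll cross-tabulate counts with the regulator allele and phenotype any available combinations still missing. I can't say much where strains are scarce.

For each trait separately, my model is trait = a + b × copies + c × R + d × copies × R, with R the regulator allele, 0 or 1. I want intervals on both b and b + d, because growth might respond in one background and chlorophyll in the other. I'll treat counts as categories to look for saturation, then rerun within the amplified haplotype to separate dosage from linked variants.

Confirmation needs otherwise identical clones differing in count, recounted during the experiment. One must be single-copy in the responsive background, or I could be comparing points on a plateau.

I don't know that this array is unstable, and general evidence is slim. If counts match the parents, the scan stands for the average effect. Without counts by Friday, I'll report only that no haplotype effect was detected.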